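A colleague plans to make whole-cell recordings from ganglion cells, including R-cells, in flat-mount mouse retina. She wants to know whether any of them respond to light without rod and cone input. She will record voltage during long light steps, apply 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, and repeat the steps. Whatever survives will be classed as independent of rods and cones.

The plan needs a fourth drug, the GluK1 kainate receptor antagonist ACET. Her mixture leaves the OFF pathway partly working in R-cells, so they stay modestly hyperpolarized throughout a long step, and some burst when it ends. She would be classing rod or cone signals as something else. ACET at 1 μM removes most of this leak and belongs in her R-cell solution.

Because results differ between labs and the leak is not established in other cell types, she should also compare voltage before and after ACET. She can give 15-second steps in the three drugs, measure the last five seconds against baseline, and inspect the period after offset. She should repeat this about ten minutes later. For types whose healthy cells are then flat, three drugs and that wait suffice. Where a response persists, she should add ACET, leaving some cells without it equally long to control for slow wash-in or rundown. She should assign whatever ACET specifically removes to OFF input, and seek another source for responses it leaves unchanged.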